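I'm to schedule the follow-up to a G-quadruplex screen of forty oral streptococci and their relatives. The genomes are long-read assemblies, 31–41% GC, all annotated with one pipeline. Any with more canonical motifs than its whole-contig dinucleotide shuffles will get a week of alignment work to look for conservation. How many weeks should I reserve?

My calendar hangs on a score that treats each long sequence as uniform. If an unmodelled trait also lifts that score, I'll be selecting for the trait. I remember this from reward-learning tasks, where people who cling to a formerly good option get scored as explorers.

What could lift mine? Guanine gathered into patches makes far more chance motifs than the same guanine spread thinly. Whole-contig shuffles spread it thinly, so I could spend weeks on genomes that are merely patchy. Low-GC genomes are known to have such patches, often a kilobase or longer, and most of my candidates might go once I preserve them.

I'll first run 1,000 dinucleotide shuffles confined to 1-kb windows, rejoined in order and scanned on both strands. Then I'll reserve one week for each genome that still shows an excess.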